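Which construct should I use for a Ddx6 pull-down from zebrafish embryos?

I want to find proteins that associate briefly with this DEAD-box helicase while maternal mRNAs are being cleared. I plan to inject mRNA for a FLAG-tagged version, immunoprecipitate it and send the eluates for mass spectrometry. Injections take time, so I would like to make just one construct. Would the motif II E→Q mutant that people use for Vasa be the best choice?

Make the wild-type construct, and begin by lysing with 1 mM EDTA in place of magnesium, without ATP. The rest of the buffer is 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Bind for an hour at 4°C, then wash three times in that buffer.

Copying the Vasa mutation could cost you partners. It traps Siwi on Vasa, but the same change in DDX43 brings down less Ago3 than wild type does, even though that mutant clamps RNA when given ATP. EDTA improves recovery of both wild-type complexes. That benefit is established in one silkworm cell line, so for fish Ddx6 it is a starting point to test.

Divide each embryo collection among EDTA, 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP, with a tag-only control for each. Some helicase partners appear only with nucleotide, while ATP drives others off. Since you are looking for unknown proteins, submit all three conditions and keep the enriched candidates from each.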